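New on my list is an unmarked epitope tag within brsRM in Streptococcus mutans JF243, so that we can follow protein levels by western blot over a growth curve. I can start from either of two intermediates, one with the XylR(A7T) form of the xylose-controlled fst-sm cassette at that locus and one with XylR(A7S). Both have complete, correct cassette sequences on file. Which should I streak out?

I would care a great deal if this were spxB in S. gordonii DL1, where A7T gives roughly thousandfold selection and A7S gives next to none. An untried strain or locus would also send me to dilution plates first. Here, though, I am at brsRM in JF243, where both forms select strongly, and both sequences are verified. There is nothing to gain by racing them against each other. I will streak whichever tube is nearer, transform with the tagged fragment, select on 1% xylose, and confirm the tag as usual.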